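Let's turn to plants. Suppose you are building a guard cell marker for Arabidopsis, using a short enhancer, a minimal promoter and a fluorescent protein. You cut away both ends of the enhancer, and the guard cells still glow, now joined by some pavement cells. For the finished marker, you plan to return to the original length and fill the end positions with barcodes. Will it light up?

It might stay completely dark. You have shown what the middle does alone, and those pavement cells suggest that trimming changed its regulation. Enhancers can pack activation and repression together, and removing the ends can give the opposite answer from rewriting them. So do both, to each end separately and to the pair, keeping the length fixed whenever you rewrite. Try two different fillers, and compare each cell type with the intact control across independent transformants. We don't know how common this is in plants, but a working middle cannot establish that the ends are expendable.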